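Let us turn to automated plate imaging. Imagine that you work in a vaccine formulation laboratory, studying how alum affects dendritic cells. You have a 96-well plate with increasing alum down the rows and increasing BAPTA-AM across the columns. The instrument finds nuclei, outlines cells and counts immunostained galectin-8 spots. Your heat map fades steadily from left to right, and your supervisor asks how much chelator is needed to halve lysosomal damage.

Most people would fit an inhibition curve to those counts, but its midpoint might only tell you how much chelator stops galectin-8 from arriving. Recruitment of this protein can require a brief, local leak of Ca²⁺. BAPTA captures Ca²⁺ quickly enough to interrupt that signal, so your heat map could fade while the lysosomes are just as damaged, or more so. Subtracting background or dividing by lysosomal volume will not bring the missing signal back.

The change that matters most is to measure damage with galectin-3, because its recruitment persists under chelation.

First, lay out vehicle, your BAPTA-AM series and matching concentrations of the slower chelator EGTA-AM, all with and without alum. Use a pilot to pick an alum dose and time giving a clear galectin-3 response below saturation.

Second, stain the same wells for galectin-3, galectin-8 and LAMP1.

Third, have the software find objects in each channel independently. Tally compartments with galectin-3 alone, galectin-8 alone and both.

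Fourth, let D be all galectin-3-positive compartments per cell, or their fraction of all compartments if lysosome numbers change. At each chelator concentration, calculate ΔD as mean D with alum minus mean D without it. Compare that with vehicle, paired by independent experiment. Fit your inhibition curve only if ΔD actually declines.

Fifth, plot galectin-8 by itself as a cellular response, including how often it appears on galectin-3-positive compartments. A combined score would carry the bias along.

Finally, interpret the pair. If only galectin-8 declines, suspect failed recruitment. If both decline, verify protection through release of preloaded dextran. If galectin-3 climbs, consider both greater injury and poorer repair.

Keep two limits in mind. Galectin-3 prefers extensive damage, so small lesions also need the dextran assay. And our knowledge comes from bacterial phagosomes in macrophages, with off-target chelator effects still possible, so your co-stain must show whether alum behaves likewise.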